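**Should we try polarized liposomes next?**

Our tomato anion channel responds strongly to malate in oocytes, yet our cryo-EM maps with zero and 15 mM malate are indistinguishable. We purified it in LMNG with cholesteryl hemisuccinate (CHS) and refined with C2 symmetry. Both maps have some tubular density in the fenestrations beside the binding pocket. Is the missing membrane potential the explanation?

**Best answer:** Blaming voltage now could mistake an additive's effect for channel behavior. CHS can wedge into fenestrations and occupy malate-binding arginines with its succinate, apparently trapping lipid-plugged states. It concentrates in micelles, so 15 mM malate may not displace it.

Repurify without CHS from solubilization onward, keeping everything else fixed, and collect both conditions again. Classify on the pore and fenestrations in C1, comparing lipid density and side chains. This has only been seen in one channel, so if your classes stay the same, try the liposomes.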